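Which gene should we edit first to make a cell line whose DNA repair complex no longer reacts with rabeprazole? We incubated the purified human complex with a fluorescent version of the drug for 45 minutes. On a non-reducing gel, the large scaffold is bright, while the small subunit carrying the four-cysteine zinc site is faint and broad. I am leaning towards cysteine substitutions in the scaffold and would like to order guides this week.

Repeat the labelling with N-ethylmaleimide already present before choosing a gene. Your scaffold may merely have collected the disulfide-linked probe from the zinc subunit, which quenching afterwards cannot correct. The reagent blocks free thiols but leaves most zinc ligands available to the probe. Give reductant-free complex 10 minutes in fresh 20 mM N-ethylmaleimide, add probe to 1 µM without washing, and add non-reducing sample buffer after 2.5 minutes. Evidence across complexes is thin, so include lower doses and an untreated lane. If the small subunit now dominates, mutate several of its zinc ligands individually.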